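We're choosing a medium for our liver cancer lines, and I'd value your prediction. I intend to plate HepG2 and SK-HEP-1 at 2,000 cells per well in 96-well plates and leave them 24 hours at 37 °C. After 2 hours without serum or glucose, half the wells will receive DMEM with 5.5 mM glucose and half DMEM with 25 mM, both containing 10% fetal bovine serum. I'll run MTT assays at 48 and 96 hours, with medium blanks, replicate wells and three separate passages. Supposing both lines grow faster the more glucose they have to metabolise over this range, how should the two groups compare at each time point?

Both groups start with the same cell number and the same brief starvation, so any difference should build up after the medium change. If extra glucose speeds growth, that advantage compounds with each division. At 2,000 cells per well there should be room to grow for most or all of the four days, and the low-glucose wells will also draw down their smaller supply, widening the gap.

Could the extra osmolarity interfere? Adding 19.5 mM glucose adds about 20 mOsm to a medium of roughly 320, or around 6%. That is within the range these lines tolerate routinely, and 25 mM DMEM is a standard medium. Appreciable osmotic effects generally take a much larger rise and tend to slow growth, so this wouldn't plausibly create or erase the advantage.

I'd expect higher blank-corrected MTT absorbance with 25 mM glucose in both HepG2 and SK-HEP-1, with a modest difference at 48 hours and a clearer, larger one at 96 hours.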